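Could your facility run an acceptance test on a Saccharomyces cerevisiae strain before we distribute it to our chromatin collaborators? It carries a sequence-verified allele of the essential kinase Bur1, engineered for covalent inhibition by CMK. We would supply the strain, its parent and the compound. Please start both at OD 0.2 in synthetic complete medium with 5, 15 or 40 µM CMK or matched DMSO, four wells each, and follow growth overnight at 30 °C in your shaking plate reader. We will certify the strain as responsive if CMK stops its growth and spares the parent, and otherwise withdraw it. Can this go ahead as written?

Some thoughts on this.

The first concern is whether there is enough compound. A culture at OD 0.2 holds a few million cells per millilitre, so even 5 µM CMK supplies about a billion molecules per cell, vastly more than the number of Bur1 molecules. The target cannot exhaust the drug. Cellular thiols and the medium could consume some overnight, although the acidity of synthetic medium slows thiol alkylation. Solvent effects and general toxicity are covered by the DMSO and parent wells.

The harder issue is whether inhibiting the kinase must stop growth. Covalent attachment permanently disables one molecule, but the cell keeps making replacements. With a doubling time near two hours, synthesis initially adds at least half a percent of the pool each minute. If limited uptake and active efflux leave each new molecule working for ten minutes, roughly five percent of the activity persists. That rate is illustrative, but it shows how strong inhibition can leave a residue. Bur1 being essential does not establish how much activity division requires, and the consequences of losing its phosphorylation marks may take time to develop.

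The assay leaves little room for such a lag or leak. Only four or five doublings separate the inoculum from saturation. A strain slowed to half its normal rate could complete about four in sixteen hours and finish close to its control. It would then be withdrawn, despite possibly being excellent for chromatin experiments lasting under an hour.

Slowing without arrest is therefore a substantial risk, though not a certainty, and the test should not go ahead with its present rejection rule. Run the same plate, but accept a reproducible, dose-dependent reduction in exponential growth rate relative to the parent. If that effect is weak or absent, check for rapid loss of Bur1-dependent Spt5 phosphorylation after brief CMK treatment before withdrawing the strain.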